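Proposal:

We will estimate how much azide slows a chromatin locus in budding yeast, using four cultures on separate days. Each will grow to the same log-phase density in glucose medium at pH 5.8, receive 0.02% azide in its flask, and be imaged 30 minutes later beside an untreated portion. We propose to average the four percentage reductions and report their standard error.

Review: Combining separately prepared samples made me check their histories, since cells can remain marked by earlier handling after conditions are equalised. With azide this matters considerably. Direct addition slows particles roughly twice as much as the same dose following a sugar-free wash, probably owing to stronger cytosolic acidification. A mixture of those routes would yield an average describing neither.

However, that requires some cultures to arrive by a different route. Here all four are dosed in the flask at the same stage, and none is washed. They are true repeats of one treatment. Average them as proposed, with the culture as the unit of replication.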